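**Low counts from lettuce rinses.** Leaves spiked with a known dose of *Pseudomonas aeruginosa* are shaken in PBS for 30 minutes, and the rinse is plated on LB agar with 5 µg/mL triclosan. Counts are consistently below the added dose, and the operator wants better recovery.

The usual response is to shake longer, but that assumes the missing cells are still on the leaves. PBS exposure can prevent living *P. aeruginosa* from forming colonies on LB-triclosan. The loss varies by strain and apparently by plating density, so do not apply a multiplier.

Plate the rinse on Vogel–Bonner minimal agar without triclosan, or rinse and dilute entirely in cool LB broth, working quickly. Neither fix is established for lettuce. Check that identically handled pure cultures give similar selective and plain LB counts, and that unspiked leaves give no interfering colonies.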